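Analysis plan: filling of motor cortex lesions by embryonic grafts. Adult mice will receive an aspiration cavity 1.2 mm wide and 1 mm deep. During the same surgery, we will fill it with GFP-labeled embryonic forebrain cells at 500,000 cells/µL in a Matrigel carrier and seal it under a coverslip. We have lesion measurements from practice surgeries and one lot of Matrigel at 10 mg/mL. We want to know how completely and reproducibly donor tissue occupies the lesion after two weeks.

The reference carrier will be 1 part Matrigel to 4 parts medium, or 2 mg/mL with our lot. Although this is below the usual 3-4 mg/mL guidance for a firm gel, it should set and retain cells in this setting. Extra Matrigel provides no safety margin, because 1:2 and 1:3 tend to produce grafts of variable size with gaps against the host. Packed cells and cavity walls may supply the missing support, though that explanation is untested.

Grafts entering the analysis will be prepared as follows.

1. We will record the lot and its protein concentration, and resuspend the cells in cold carrier. VEGF at 20 ng/mL and methylprednisolone will be held constant across groups, since their separate contributions are unknown.
2. We will rinse the cavity until bleeding stops, usually for 5-20 minutes.
3. We will deliver π × radius² × depth, which is 1.13 µL, and add about 0.5 µL as the tissue absorbs fluid.
4. We will allow 10-30 minutes for gelling before sealing. A mix that is liquid at ten minutes will be given more time.

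Evidence for this ratio is thin and results differ between laboratories, so the first cohort will be randomized to 1:3, 1:4 or 1:5. At two weeks, a blinded scorer will assess graft area, border gaps and evenness of cell distribution. Each mouse will count as one observation, and we will report variation between mice alongside mean area.

Vessel density will be analyzed separately, relative to the opposite hemisphere. A 1:5 mix may give smaller but better-vascularized grafts, and a combined score would hide that tradeoff.

The main cohort will receive the ratio that fills most consistently. If grafts set but leave gaps, we will test further dilution before adding Matrigel. A larger cavity, sparser suspension or different scaffold will require a new titration.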